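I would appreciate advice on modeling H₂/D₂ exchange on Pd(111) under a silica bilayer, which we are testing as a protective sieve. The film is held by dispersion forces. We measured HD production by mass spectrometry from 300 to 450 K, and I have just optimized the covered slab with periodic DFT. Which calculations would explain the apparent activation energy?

You need two versions of the pathway, because your data do not say which palladium sites lie under the ring openings during exchange. That alignment can change a barrier by several tenths of an eV either way. Relaxation alone assumes the film follows each intermediate, while a rigid film cannot rise over adsorbates.

Starting from your slab, let the silica relax completely in one version and note its drift. In the other, retain the initial x and y of all film atoms and optimize their heights. Relax hydrogen and the upper palladium layers in both.

Use nudged elastic bands to follow entry through both silica layers, dissociation, recombination and escape. For adsorption and desorption, use the highest point on the path. Add a bare palladium reference.

Build one kinetic model per version using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors. Vary forward and reverse constants together to find the influential steps, and compare each model's Arrhenius slope with yours. Rely on what both support, and give a range where they diverge.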